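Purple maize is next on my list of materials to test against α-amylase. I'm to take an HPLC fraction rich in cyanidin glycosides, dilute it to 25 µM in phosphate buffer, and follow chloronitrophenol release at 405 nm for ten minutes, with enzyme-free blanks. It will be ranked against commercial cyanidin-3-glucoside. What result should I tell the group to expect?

From the pigment alone, I'd guess at roughly 10–25% inhibition. But that predicts the chemistry, and what I'll observe is a colour developing within a plant preparation. Substances that travel with a sample can alter a detector's response to the thing being measured. A control that lacks that thing says nothing about the alteration, and a modest effect is easily lost beneath it.

If the maize fraction makes chloronitrophenol absorb more strongly, its rate could equal or exceed the control's, and I'd wrongly put it below the commercial compound. I know that black carrot preparations can hide real inhibition in this assay even after HPLC and blank correction, although the role of co-purified compounds is unproven. I also know that labs have had mixed results, and that purified blackcurrant pigments give clear inhibition at 405 nm. I can't tell which maize will resemble.

So I'll tell the group to expect modest inhibition, with a null counting as inconclusive and a faster rate as a warning. Either would need a measurement that uses no light before I ranked anything. I would put about 1 mM substrate in the calorimeter at 37 °C, with and without 100 µM anthocyanin, and inject enzyme once to about 5 nM. An inhibitor should give a lower, longer power trace of similar area. Then I'd run the fraction and the commercial compound at 25 µM. If the fraction inhibits there only by calorimetry, that is the ranking I'll report.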